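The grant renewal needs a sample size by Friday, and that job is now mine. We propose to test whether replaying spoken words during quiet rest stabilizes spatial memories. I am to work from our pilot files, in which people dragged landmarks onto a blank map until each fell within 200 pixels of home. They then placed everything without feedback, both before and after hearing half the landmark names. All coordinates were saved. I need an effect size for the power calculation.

Before calculating power, I must rescore each landmark as the distance between its two test placements, sqrt((x2 − x1)² + (y2 − y1)²). This drift is what stabilization should reduce. Our generous criterion let people learn slightly misplaced landmarks, and hearing a name presumably brings back the misplaced version. Distance from home misses much of any sideways movement, even after baseline correction, so it could understate the effect and inflate our recruitment target.

I will drop baseline errors over two standard deviations above each person's mean and balance the conditions on baseline error. While still blind to condition, I will see whether most people's average drift is smaller than their average final error. If not, I will plan around error.

If so, each person contributes uncued minus cued drift, and the mean of those differences divided by their standard deviation goes into a paired power calculation. I will check that wild guesses are not driving it and give the equivalent figure for accuracy. Pilot estimates are noisy and drift's advantage remains tentative, so I will budget for a smaller effect.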